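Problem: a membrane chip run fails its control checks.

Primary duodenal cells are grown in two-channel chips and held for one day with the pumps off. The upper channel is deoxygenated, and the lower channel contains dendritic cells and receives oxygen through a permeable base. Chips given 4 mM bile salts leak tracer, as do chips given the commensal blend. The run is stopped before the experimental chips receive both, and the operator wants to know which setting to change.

Likely cause: The acceptance rule may be at fault. With pumps off, the chip is a static culture with a hypoxic lumen. Bile and commensals can each be damaging there while offsetting one another when combined. Two failed controls therefore do not show that the mixture will fail, and cutting the bile may simply permit overgrowth.

Action: Keep the gas settings, dendritic cells and inoculum unchanged. Test colonized and sterile chips at 0, 2, 4 and 8 mM bile salts, holding bile salt to phosphatidylcholine at 4:1. Assess cell death and Lucifer Yellow passage after 24 hours. Accept doses whose colonized chips fall within the replicate spread of hypoxic chips without bile or bacteria, and use the one nearest 4 mM. Rewrite the checks so that single-component chips are informative only.

If combined chips also leak: Verify by viability qPCR that live bacteria reached the channel. Check the bile dilution too, since protection is unlikely at about 12 mM.

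Limits: This behaviour has been little tested. Confirm it for each donor and blend, and titrate afresh before using perfusion or longer runs.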